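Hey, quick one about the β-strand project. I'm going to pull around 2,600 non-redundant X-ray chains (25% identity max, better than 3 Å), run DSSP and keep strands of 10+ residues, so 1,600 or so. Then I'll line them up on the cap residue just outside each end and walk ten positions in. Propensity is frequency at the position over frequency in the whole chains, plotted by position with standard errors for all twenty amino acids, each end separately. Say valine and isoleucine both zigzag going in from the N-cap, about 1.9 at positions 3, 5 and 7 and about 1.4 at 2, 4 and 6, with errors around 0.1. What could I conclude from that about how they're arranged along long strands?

Side chains in a β-strand point alternately to opposite faces of the sheet, so positions 3, 5 and 7 share one face and 2, 4 and 6 share the other. Your gap of 0.5 is about three and a half standard errors for a single comparison, and it repeats along the strand for both amino acids.

Could composition alone produce that? Valine and isoleucine are common in strands, and dividing by whole-chain frequencies carries that enrichment into every point. But the denominator is the same at every position, so composition explains why the curves sit above 1 and cannot make them zigzag.

The alignment also does more than line strands up, because it fixes their phase wherever DSSP's hydrogen-bond pattern starts. Misplaced ends in lower-resolution structures, or β-bulges, will shift some strands by one residue. That mixes odd and even positions and mostly weakens an alternation. Likewise, if strands started equally often on either face, their patterns would cancel. The length filter brings the far end of the shortest strands into positions 9 and 10, but your pattern lies before that, and the same strands contribute at every position.

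You can conclude that, in long strands, valine and isoleucine are enriched throughout positions 2–7 and have a two-residue periodicity in register with the N-cap, being about 35% more frequent on the face carrying positions 3, 5 and 7. The likeliest explanation is that many of these strands are amphipathic, with that face more often packed against the core, which you can check using DSSP's accessibility values. This is an average preference, so individual strands needn't carry valine or isoleucine at every second position.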